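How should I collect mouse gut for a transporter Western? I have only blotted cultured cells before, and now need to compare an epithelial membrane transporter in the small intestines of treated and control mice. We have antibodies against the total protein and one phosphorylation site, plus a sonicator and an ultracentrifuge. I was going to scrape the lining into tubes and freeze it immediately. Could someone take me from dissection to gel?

**Best answer:** Wash the tissue well and detach whole villi before you lyse anything. Scraping is quick, but it probably breaks cells open amid mucus and digestive proteases, and a fragile transporter such as LAT4 can end up too degraded to blot.

Stay at 0–4°C and use PBS without calcium or magnesium. Include protease and phosphatase inhibitors at collection and lysis, and ideally with the EDTA.

1. Slit the gut lengthwise. Wipe off contents and mucus with a coverslip at 45°, lightly enough to leave the lining attached.
2. Drop 1–2 cm pieces into 20 mL PBS. Wash three times in 20 mL, shaking hard for 10 seconds each time.
3. Rotate slowly in PBS with 2 mM EDTA for 30 minutes, then pour off the liquid.
4. Add 20 mL PBS, invert gently five times, and save the supernatant. Repeat with fresh PBS and 15 vigorous inversions. Check both fractions for villi, adjusting the agitation if few appear.
5. Pellet at about 400 × g (around 1,500 rpm, depending on the rotor) for five minutes. Resuspend in PBS, spin at 1,000 rpm for three minutes, and keep the pellet.
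6. Sonicate twice for five seconds in 200 µL of 200 mM mannitol, 80 mM HEPES and 41 mM KOH, pH 7.5.
7. Clear at 2,000 × g for 15 minutes, then spin the supernatant at about 100,000 × g for an hour.
8. Take up the membranes in 30 µL of that buffer, snap-freeze, and keep at −80°C.
9. Leave 15 µg protein in reducing Laemmli buffer for 20 minutes at room temperature, then load. Report (phospho/actin)/(total/actin).

The advantage over scraping is unquantified, and sturdier proteins may not need this treatment. Try spare tissue first, watching for a weakened full-length band and smaller fragments, ideally beside a knockout control.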